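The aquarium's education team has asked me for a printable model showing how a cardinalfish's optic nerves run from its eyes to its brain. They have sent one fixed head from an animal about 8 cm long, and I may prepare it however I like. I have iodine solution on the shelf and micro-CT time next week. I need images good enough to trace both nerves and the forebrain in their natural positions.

Everything I must trace sits between two lenses, and they will soak up enough iodine to harden the beam and throw dark bands across it. So both come out before the bath. With the head moist, I'll nick each corneal margin, snip the ligament and muscle holding the lens, and ease it out without tugging. The eye cups stay, or I would disturb those very nerves. I needn't open such a small skull, because stain changed daily should arrive in roughly four days. Evidence for the banding is only preliminary, so I'll look over the orbital slices myself.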